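When is subtracting a background not enough?

One example is a culture in wood hydrolysate, a tinted liquor made from biomass. Its optical density combines cells and colour. The cells can remove colour, probably by degradation, while an uninoculated control keeps it, so subtracting that control takes away too much and conceals growth.

Another is a silk and tissue-matrix gel whose new crosslinks fluoresce. Starting the reaction with peroxidase and peroxide also dims the matrix, perhaps by oxidizing it. Neither the initial reading nor a peroxide-free well captures the loss, so crosslinking is underestimated.

Both corrections fail because the background changes within the sample itself.

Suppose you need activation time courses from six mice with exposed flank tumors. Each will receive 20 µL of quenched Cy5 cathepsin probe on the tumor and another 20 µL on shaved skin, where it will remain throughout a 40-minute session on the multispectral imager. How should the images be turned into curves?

The changeable background here is residual emission from intact probe. Its loss, like that of the tint or the matrix glow, hides a real increase. It can also pool, making inactive tissue appear active. You cannot spin it off as you would a culture's liquid, but its spectrum can differ enough from activated probe to be unmixed separately.

1. Before application, record each animal's autofluorescence and the bare stage, from 630 to 850 nm in 10 nm steps. Keep these settings.
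2. Record intact probe on skin immediately after application.
3. Record activated probe on tumor at maximum, around 30 minutes.
4. Subtract the matching autofluorescence from both probe spectra.
5. Compare their normalized shapes. If they are indistinguishable, use one dye spectrum, baseline subtraction and an inhibitor control.
6. Otherwise, unmix every image with all four references and nonnegative weights. Plot the activated component, minus its pre-probe value, per treated area.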